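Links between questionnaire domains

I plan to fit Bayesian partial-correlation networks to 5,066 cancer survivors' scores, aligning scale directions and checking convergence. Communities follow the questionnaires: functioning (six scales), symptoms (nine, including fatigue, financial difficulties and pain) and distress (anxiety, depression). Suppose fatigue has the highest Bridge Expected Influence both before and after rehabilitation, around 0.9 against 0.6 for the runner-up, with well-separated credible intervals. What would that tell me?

One-step Bridge Expected Influence sums a scale's signed edges to scales outside its own community. For fatigue, these are its partial correlations with the six functioning scales, anxiety and depression. Because directions are aligned, opposite scoring conventions will not make those edges cancel artificially.

One concern is that financial difficulties sits among the symptoms although it is not a bodily complaint. Moving it elsewhere would change fatigue's score by just one edge, the fatigue-finance partial correlation, which is probably near zero after conditioning on fifteen other scales. Every other scale, apart from finance itself, would likewise gain or lose at most one edge. Closing a gap of 0.3 would take an unusually strong connection in the right direction. The likeliest sizeable one, with social functioning, already counts as a bridge, and finance is unlikely to be connected strongly enough to take the lead itself. Recalculating from the existing posterior draws would confirm this easily.

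Unequal community sizes could also favour some scales, since the statistic is a sum. Here, however, fatigue has only eight possible bridging edges, against eleven for a functioning scale and fifteen for a distress scale. Its lead does not come from having more opportunities.

The result would therefore support fatigue as the scale with the strongest net conditional links to the other questionnaire domains, clearly ahead of the runner-up both before and after rehabilitation. Its individual edges would show whether those links run mainly to functioning, distress or both. That makes fatigue a sensible priority for assessment and a candidate for intervention studies, although these associations do not establish that treating it would improve the other domains. Its unchanged rank also does not imply that rehabilitation failed, because average severity can fall while the relationships among scales persist.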